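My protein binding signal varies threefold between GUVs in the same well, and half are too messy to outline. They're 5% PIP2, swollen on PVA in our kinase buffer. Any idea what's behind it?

I'd suspect the magnesium in your kinase buffer, assuming it has the usual 5 to 10 mM. Divalent cations bind PIP2, cluster it and stick bilayers together, so swelling in them tends to give clumped, multilayered vesicles with unequal PIP2 content. That would explain both symptoms.

Swell instead in sucrose with 10 mM HEPES at pH 7.4 and 0.1 mM EDTA, osmotically matched to the assay buffer. Leave out magnesium, calcium and ATP, and check the recipe for detergent, since Brij, Tween and Triton are common in kinase buffers and damage GUVs. Add magnesium only at the assay, and only if needed. About 0.5 to 1 mM above the ATP concentration is often enough.

If the mess is bunches of touching rings, harvesting may contribute. At around 150 mM NaCl, vesicles on PVA grow as crowded, attached domes that tapping releases in clusters. If you need salt inside, use little lipid (start with 5 µL of 1 mg/mL over a 22 mm circle) and pipette gently just above the film, without tapping or sonicating. Charged mixes may differ, so check tapping against pipetting in parallel chambers.

The next candidate is an uneven lipid film, because PIP2 dissolves poorly in plain chloroform. Keep the stock in chloroform, methanol and water at about 20:9:1, make sure the final mix is clear, and spread it thinly. PVA residue can add to the mess too, so dry the gel thoroughly and harvest without scraping. Use the vesicles within a few hours, as PIP2 can be lost from the membrane over time.

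To tell these apart, swell the same mix side by side in kinase buffer and in sucrose, with about 0.1% fluorescent PIP2 and a spectrally separate general lipid dye. If the sucrose batch is clean and uniform, it was the buffer. If the ratio of PIP2 to lipid dye still varies and binding follows it, work on the film. If that ratio is uniform but binding varies, spin the protein hard to remove aggregates, mix the well gently and allow longer to equilibrate. Should PVA keep giving a mess, electroform in sucrose.

I wouldn't quantify the current batch, since dropping half the vesicles could bias the result. On the next, measure whole rims of isolated, unilamellar vesicles and include a control without PIP2.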